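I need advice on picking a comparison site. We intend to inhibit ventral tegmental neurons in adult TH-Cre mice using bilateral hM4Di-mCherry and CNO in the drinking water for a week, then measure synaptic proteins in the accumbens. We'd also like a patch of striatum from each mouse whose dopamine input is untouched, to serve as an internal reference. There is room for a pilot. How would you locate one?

Your reference depends on showing that certain cells don't reach a place, and the marker you have to hand is built into a receptor. Such markers are poor evidence of absence. A blank area could lack the cells' processes, or it could contain processes with too little of that protein to register.

Ingested CNO reaches the midbrain, where it can quiet a neuron regardless of how much receptor its axon carries. Choose a dorsal patch because it looks blank, and you may normalize one affected region to another, shrinking or erasing a real change.

That risk is concrete with hM4Di-mCherry. Even immunostained, it can seem mostly ventral where ordinary mCherry, similarly expressed in the midbrain, extends more widely through the striatum. The neurons probably deliver the two proteins differently.

Use the pilot to map with unfused mCherry, holding serotype, promoter, titer, volume, coordinates and expression time equal to those of your receptor mice. Check that the same cell groups are transduced, especially at the nigral border, and give both sets of sections the same staining and exposure. Pick a candidate outside the wider map, then measure dopamine release there in receptor mice on and off CNO. Adopt it as your reference only if release holds steady.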